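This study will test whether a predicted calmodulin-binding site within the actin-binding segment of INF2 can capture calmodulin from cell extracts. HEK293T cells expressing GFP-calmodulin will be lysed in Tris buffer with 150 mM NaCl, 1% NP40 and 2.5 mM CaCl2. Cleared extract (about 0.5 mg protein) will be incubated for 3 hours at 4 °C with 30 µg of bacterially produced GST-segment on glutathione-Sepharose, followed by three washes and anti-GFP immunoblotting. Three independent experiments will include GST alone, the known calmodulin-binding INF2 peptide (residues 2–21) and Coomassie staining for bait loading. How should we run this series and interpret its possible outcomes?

Read each anti-GFP blot against its input lane and Coomassie stain. A run is interpretable when the baits are intact and similarly loaded, residues 2–21 capture GFP-calmodulin, and GST alone captures little or none. A failed positive control points to the extract, calcium or washes, while a strong GST signal indicates background binding. Keep calcium in all three washes and omit chelators so that calcium-dependent complexes survive.

Because this segment also binds actin, could actin from the extract occupy it and hide an interaction? Assuming a fusion of 30–40 kDa, 30 µg is roughly 0.75–1 nmol of bait. If actin makes up a few percent of the cleared extract, there is roughly 10–20 µg, or 0.25–0.5 nmol, and some of that is held by profilin and other partners. To erase the signal, actin would have to occupy nearly all the bait. Even if every molecule bound, about a third or more of the bait would remain free, which is ample for detection by immunoblot. Competition could dim a band, but it is unlikely to remove one, so the series can run as designed.

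Quantify each band relative to input and bait loading across the three experiments. A signal consistently above GST means that the segment captures calmodulin from extracts in calcium, although assigning this to direct binding at the predicted motif would require purified proteins and a motif mutant. A faint but reproducible signal means less efficient capture than by residues 2–21, while a band in only one experiment is inconclusive.

If the segment matches GST in all three runs while residues 2–21 bind clearly, conclude that the predicted site does not detectably capture calmodulin under these conditions.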